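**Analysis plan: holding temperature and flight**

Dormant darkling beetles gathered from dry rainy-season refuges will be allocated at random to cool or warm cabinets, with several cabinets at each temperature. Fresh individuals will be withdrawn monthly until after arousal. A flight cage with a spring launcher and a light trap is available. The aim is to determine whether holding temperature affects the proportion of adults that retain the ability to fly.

The usual endpoint, flight after launching, can read zero in both treatments even when the beetles can fly, because dormant adults may ignore being tossed. Light trapping has the same weakness.

We will instead score escape from a wet earthen tile, half covered by water in a plastic tray and clear of its sides. This gives dryness-seeking beetles a motive to leave while blocking the walking route.

Since support is qualitative and confined to one species, a dormant pilot will compare tile and launcher on separate groups. It will also set a cutoff well after the slowest takeoff. Cutoff, water level, hour and test temperature will then stay fixed.

About 20 randomly selected adults per cabinet will be tested individually each month. We will compare fliers out of total tested between treatments, with cabinets as replicates and water entries tabulated separately. These proportions are minimum estimates of takeoff ability, and differences may partly reflect motivation. Absence of flight will prompt active controls and another escape stimulus. Muscle degeneration will be reported only if dissection confirms it.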